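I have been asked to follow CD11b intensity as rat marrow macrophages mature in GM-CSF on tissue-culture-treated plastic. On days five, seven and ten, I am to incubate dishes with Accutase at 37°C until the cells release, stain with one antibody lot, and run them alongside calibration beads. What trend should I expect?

What catches my eye is that the thing I am measuring sits outside the cell throughout an open-ended digestion. A treatment that loosens a sample can also carry off its most accessible components, which then look as if they were never there. In Toxoplasma cysts, continuous detergent can extract a protein from the edge of older specimens, mimicking inward movement with age.

My enzyme could do to CD11b what that detergent does to the cyst protein. If older cultures grip harder, they will also be digested longer, and I might record a decline that I had caused, or miss a real rise. The beads would reveal neither. I can't predict the true trend, and in rat cells this loss is only a suspicion.

In mouse GM-CSF macrophages, though, five minutes of Accutase at room temperature followed by ten at 37°C lowers CD11b staining, probably through proteolysis, whereas ten at room temperature preserves it. I'll start with those ten timed minutes, collect into cold serum-containing medium, and add the gently scraped remainder. At each age I'll also scrape a dish after 15 minutes in EDTA on ice. If the live-cell Accutase-to-EDTA intensity ratio falls below one by more than replicate variation, I'll shorten the digestion or use EDTA.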